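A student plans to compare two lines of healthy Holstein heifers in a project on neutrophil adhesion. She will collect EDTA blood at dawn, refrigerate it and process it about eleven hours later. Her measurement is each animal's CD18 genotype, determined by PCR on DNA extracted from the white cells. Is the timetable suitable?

**1. When does a day in the refrigerator spoil neutrophil work?**

It matters when cells are isolated for viability or oxidative burst. Both are reduced by six hours in chilled heifer blood, so isolation should start within three.

**2. Does her measurement depend on living cells?**

No. She is reading an inherited genotype, which stays the same whether the cells are healthy or dying. Blood refrigerated for a day supplies good DNA for PCR.

**3. What should she do?**

She should collect at dawn and extract that evening, as planned.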